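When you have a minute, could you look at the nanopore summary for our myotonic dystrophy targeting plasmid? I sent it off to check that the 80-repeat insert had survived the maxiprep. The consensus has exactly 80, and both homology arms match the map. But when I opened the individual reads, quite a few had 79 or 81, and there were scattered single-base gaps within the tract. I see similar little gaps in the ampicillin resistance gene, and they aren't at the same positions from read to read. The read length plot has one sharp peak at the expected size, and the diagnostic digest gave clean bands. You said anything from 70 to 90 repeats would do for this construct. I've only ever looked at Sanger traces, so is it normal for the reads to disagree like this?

Yes, that's normal for nanopore reads, and your plasmid looks good to use. A Sanger trace averages a huge number of molecules, whereas each nanopore read comes from one molecule and carries its own errors. Small insertions and deletions are common, and in a repeat they can easily shift the count by one. The scattered gaps in the ampicillin gene show the same noise in ordinary sequence, and because they fall in different places, they drop out of the consensus.

A few molecules might truly have 79 or 81 repeats, but those are well within your 70 to 90 window. Meaningful instability would usually show up as a group of much shorter tracts, a second length peak or an extra digest band. You have a consensus of 80, correct arms, one sharp peak and a clean digest, so go ahead with the targeting.

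Aliquot this maxiprep and work from it for as long as you can, since regrowing the plasmid in bacteria is when the repeat is most likely to shrink.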